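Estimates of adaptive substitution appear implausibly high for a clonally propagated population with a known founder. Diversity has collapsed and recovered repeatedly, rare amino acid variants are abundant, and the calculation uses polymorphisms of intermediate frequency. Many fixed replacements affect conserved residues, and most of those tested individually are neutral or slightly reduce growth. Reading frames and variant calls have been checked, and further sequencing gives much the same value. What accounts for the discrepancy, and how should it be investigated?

Most likely, mildly deleterious replacements fixed by hitchhiking in clonal sweeps, or through bottlenecks, are being counted as adaptive. Selection during recovery keeps harmful variants rare, so intermediate-frequency polymorphisms overstate the constraint that applied during fixation, inflating alpha. The discarded high-frequency variants better reflect what sweeps carry.

- Count substitutions and derived frequencies against the founder. Compare Pn/(Ps + 1) below 15% with that at 15 to 75%, bootstrapping whole sequences. A clearly higher ratio among rare variants, together with sweeps, suggests hitchhiking.
- If so, recalculate with every unfixed variant at or above 15%, reporting both windows and their counts. This should reduce the bias, but can underestimate adaptation if competing beneficial mutations linger at high frequency.
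- Compare dN/dS with neutral expectation under the observed mutation spectrum. Values at or below one require no adaptation.
- The best window is uncertain under bottlenecks, so simulate your history in SLiM without recombination, with and without beneficial mutations, and check both estimates against the true value.
- Sequence any archived samples to see whether fixations coincide with sweeps or population crashes.

If doubt remains, compete descendants against the founder and seek parallel changes in independent lines, since a few real drivers can carry many passengers.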